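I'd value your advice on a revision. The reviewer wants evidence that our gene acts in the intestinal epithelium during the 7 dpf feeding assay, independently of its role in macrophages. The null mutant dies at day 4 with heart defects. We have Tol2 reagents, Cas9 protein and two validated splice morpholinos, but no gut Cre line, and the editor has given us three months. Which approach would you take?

I'd first soak larvae in each morpholino, or a control, at 20 µM from day 6 through the assay. Mid-intestinal enterocytes take up plain oligo, apparently sparing macrophages. Few targets have been tested, so check splicing in both cell types, sorted from 50 to 100 guts. Knockdown is partial and limited to that segment, so a negative result is inconclusive.

For wider coverage, request plasmids today for F0 intestine-specific CRISPR, since three months is too tight for stable lines. Build a Tol2 construct with cldn15la or fabp2 driving Cas9-2A-GFP, plus two or three U6-driven guides, validated using your Cas9 protein. Inject about 25 pg each of plasmid and transposase mRNA, and select larvae with broad gut expression and normal hearts.

Compare with control guides and an mpeg1-driven version across at least three clutches. Confirm editing in epithelium but not macrophages, and score against GFP coverage, since mosaicism weakens the effect.

As a fallback, gavage Vivo versions at day 5, again checking splicing. Macrophage depletion would strengthen any approach.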